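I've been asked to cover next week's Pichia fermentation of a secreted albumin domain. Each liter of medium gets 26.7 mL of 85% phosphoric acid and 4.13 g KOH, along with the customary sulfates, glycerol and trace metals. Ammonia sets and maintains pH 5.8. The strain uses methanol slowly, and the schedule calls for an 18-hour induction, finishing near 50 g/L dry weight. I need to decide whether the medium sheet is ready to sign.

With ammonia as the only nitrogen source, I should check how much will be in the vessel at inoculation. Trouble arises when basal salts are cut to around a fifth. Little acid then needs neutralizing, little ammonium accumulates, and sudden proteolysis can take the entire product before a daily check catches it. Such a recipe needs about 5 g/L ammonium chloride from the beginning.

This sheet, though, calls for 26.7 mL of acid per liter, which is full strength. That is about 390 mM phosphoric acid against 74 mM KOH. Multiplying the first by 1.1 and subtracting the second gives roughly 350 mM ammonium. The normal reserve is there, and neither our cell density nor our short induction is unusually demanding.

Extra ammonium chloride would just make an already salty broth saltier. I'll sign the sheet as written, titrate with ammonia, and run the glycerol and methanol phases on schedule. Our usual sampling and harvest gel will do for judging yield and quality.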